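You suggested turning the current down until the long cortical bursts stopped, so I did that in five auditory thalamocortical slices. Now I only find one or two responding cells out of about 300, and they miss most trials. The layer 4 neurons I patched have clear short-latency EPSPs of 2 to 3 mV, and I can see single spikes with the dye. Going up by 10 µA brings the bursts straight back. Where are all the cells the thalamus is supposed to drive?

They are most likely there, receiving thalamic input but staying below threshold. A 2 to 3 mV EPSP won't fire a cell resting 15 to 25 mV from threshold, and the dye reports spikes. I was wrong to suggest turning the current down. In auditory thalamocortical slices, these bursts, or UP states, can start at lower currents than reliable direct spiking, probably because a few excitable deep cells can ignite the network. Your recordings show that the pathway and dye both work.

I would now restrain the recurrent cortical activity so that you can stimulate harder.

1. Check that you are imaging the centre of the projection, since only some axons survive slicing. Map the short-latency field potential along layer 4, adjust the stimulating electrode to maximise it, and image there.
2. In normal ACSF, raise the current until four pulses at 40 Hz reliably evoke bursts, often at 50 to 100 µA. Summation may recruit more cells, although thalamic synapses depress.
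3. Keep that current and switch to ACSF with about 4 mM calcium and 4 mM magnesium, which raises spike threshold and suppresses polysynaptic spread. Use chloride salts, omit phosphate and sulfate, and bubble before adding calcium to avoid precipitation. Wash in for 15 minutes. Confirm that bursts are gone in layer 5 and the early field potential is preserved, then map in this solution.
4. If bursts persist, lower the current slightly and recheck both solutions, or add 50 µM D-APV. This reduces the NMDA current that sustains them while sparing fast AMPA transmission. Avoid GABA-A blockers, which will make them worse.
5. If you need normal ACSF, use cell-attached recordings at the higher current. Imaging is too slow to separate direct spikes from the burst that follows.

The thresholds vary, so test a range of currents in one slice with a layer 4 cell patched, using about 20 trials per intensity, 15 to 20 seconds apart. You want a growing early EPSP without a late barrage. Confirm a few imaged responders with cell-attached recordings, looking for spike latencies under 10 ms and jitter under 1 ms.

Expect only a small minority to fire even then, many of them interneurons in layers 4 and 5. High divalents and APV can also hide some direct responders. If your question is which cells receive thalamic input, patching is the better measure, because imaging spikes will always undercount them.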